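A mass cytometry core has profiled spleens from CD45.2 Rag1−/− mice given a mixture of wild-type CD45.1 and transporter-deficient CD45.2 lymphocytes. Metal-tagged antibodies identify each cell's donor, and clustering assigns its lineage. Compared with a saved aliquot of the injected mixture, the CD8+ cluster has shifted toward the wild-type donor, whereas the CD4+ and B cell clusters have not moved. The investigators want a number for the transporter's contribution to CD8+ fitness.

Repeat the transfer alongside a matched group with wild-type CD45.2 littermate donors, and subtract that baseline. To see why, write the harvested CD45.2/CD45.1 ratio as R = I × b × g, assuming that input ratio I, background effect b and gene effect g multiply. Then L = log2(R/I) = log2(b) + log2(g). Controls have g = 1, so mutant mean L minus control mean L estimates log2(g). Input normalization alone leaves b, which can be one-half to one-tenth for CD8+ cells. Other clusters cannot supply it, because their b stays near one.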